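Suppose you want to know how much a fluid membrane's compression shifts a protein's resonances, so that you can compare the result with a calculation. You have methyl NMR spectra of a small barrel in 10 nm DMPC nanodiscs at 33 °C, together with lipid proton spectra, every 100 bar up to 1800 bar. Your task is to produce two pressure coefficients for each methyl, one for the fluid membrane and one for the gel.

The customary move is to split the data where pure DMPC gels, near 500 bar, and fit each side. Unfortunately, that fills your gel fit with fluid-phase points and can blur the difference you are after.

Remember how little lipid is present, only about four shells. In simulations, the first two conform to the protein and stay disordered, and the remainder order late. The delay can be 600–650 bar, worth about ten degrees of melting temperature. So take 60 bar per degree, multiply by the eight degrees above 25 °C, and add the delay. You get about 1100 bar.

That estimate has a narrow basis, and another protein might even shift the transition the other way. Therefore, plot your own acyl-chain intensities and find the sigmoidal inflection. Verify that it rises in pressure on warming and is absent with a low-melting unsaturated lipid. Now fit below and above that transition, leaving out the mixed region. Your second coefficient describes a protein inside a gelled outer ring, probably still touching fluid-like lipid.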